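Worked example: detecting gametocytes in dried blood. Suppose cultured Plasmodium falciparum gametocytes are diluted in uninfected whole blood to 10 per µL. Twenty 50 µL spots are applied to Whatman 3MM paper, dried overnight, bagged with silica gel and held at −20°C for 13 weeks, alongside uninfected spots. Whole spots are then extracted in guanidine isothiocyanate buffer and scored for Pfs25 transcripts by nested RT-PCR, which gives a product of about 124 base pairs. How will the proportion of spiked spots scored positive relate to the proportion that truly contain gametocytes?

First, work out how many spots truly contain gametocytes. Each receives 50 µL at 10 per µL, or about 500 cells. Random sampling varies that by roughly 22 cells, so the chance of an empty spot from well-mixed blood is effectively zero. All twenty are true positives.

Next, consider how much target they hold. Pfs25 is abundantly transcribed in mature female gametocytes, and cultures are usually female-biased. A few hundred females, allowing roughly tens to hundreds of transcripts each, supply on the order of ten thousand to a hundred thousand copies. Extracting the whole spot avoids the sampling loss of taking a punch.

Plain 3MM paper contains nothing to inactivate nucleases, so could storage destroy enough RNA to turn spots negative? Nucleases need water, and these spots are dried, kept with desiccant and frozen. Some RNA will be lost, particularly during drying, but further decay over 13 weeks should be slow. Guanidine then denatures the nucleases as the blood is rehydrated. The assay also needs only a short stretch of transcript spanning the outer primers, so partly fragmented RNA still works.

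As a rough check, suppose only 10% of the target survives storage and extraction, and only 10% of that enters the reaction. About 100 to 1,000 copies would remain, comfortably above the handful that nested PCR needs. Treated cards would have no missed positives to rescue at this density.

The proportion scored positive should therefore match the true proportion, at or very near 20 of 20. The spiked spots should give the band of about 124 base pairs, and the uninfected spots should be negative.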